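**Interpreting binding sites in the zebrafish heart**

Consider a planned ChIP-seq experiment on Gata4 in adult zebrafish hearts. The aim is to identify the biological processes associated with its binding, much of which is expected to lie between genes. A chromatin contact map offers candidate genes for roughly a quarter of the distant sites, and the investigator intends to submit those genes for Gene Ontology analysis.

Three quarters of the distant sites would go unused. In Poly-Enrich analyses of human cell line transcription factors, maps significantly surpass nearest-gene assignment only when such leftovers go to their nearest gene. Additionally enlarging enhancers to 1 kb hurts far oftener than it helps.

Start, therefore, with links, unchanged boundaries and a nearest-gene fallback. Because fish may behave differently, compare this with links alone, links plus shuffled fallback, and nearest-gene assignment on a few peak sets. Retain the fallback if it best recovers known functions.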